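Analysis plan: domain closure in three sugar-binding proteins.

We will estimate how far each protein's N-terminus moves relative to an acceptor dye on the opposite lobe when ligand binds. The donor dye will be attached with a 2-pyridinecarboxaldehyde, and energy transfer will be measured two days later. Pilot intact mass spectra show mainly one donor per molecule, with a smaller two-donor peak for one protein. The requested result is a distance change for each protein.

Distances require a known donor position, which mass alone cannot supply. These reagents can form lasting off-target adducts, although how often is unknown, and both selectivity and stability vary by protein–reagent pair. We will therefore screen several donor reagents on every protein, recording spectra before dialysis, afterward, and after two further days of dialysis. Wherever double labeling persists, we will also distrust the single-donor fraction and either map it by digestion and tandem mass spectrometry or replace the reagent. Each protein will receive the reagent leaving the most single, N-terminal donor at measurement time.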